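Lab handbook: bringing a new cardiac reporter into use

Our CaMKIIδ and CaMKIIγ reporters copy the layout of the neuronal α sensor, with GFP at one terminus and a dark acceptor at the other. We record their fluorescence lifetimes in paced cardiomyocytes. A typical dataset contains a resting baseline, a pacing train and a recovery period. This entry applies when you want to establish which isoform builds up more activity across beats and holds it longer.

These traces arise as calmodulin opens kinase subunits and phosphorylation by their neighbours keeps them active between beats. Buildup and recovery therefore depend on an intact holoenzyme. A layout that suits α can disrupt another isoform, as it appears to do in β, and normal brightness or resting lifetime will not warn you. That evidence is from cell-line lysate, so test δ and γ directly.

1. Size every reporter, because this is the decisive check. Express it and a singly tagged version of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and load the supernatant on Superose 6, exciting at 475 nm and detecting at 507 nm. Compare peak areas at and after the reference position, since smaller species elute later.

2. Run a denaturing gel, because cleaved protein also elutes late.

3. Cross-check lysates by fluorescence correlation spectroscopy. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], using beads to measure the lateral and axial focal radii w and z. Convert diffusion time T with D = w²/(8T) for two-photon excitation. Expect around 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but run your own controls. One fitted value can mask a mixture. Coexpress increasing proportions of untagged kinase to test coassembly.

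4. Pace cells expressing mutants to test function. Disabled calmodulin binding should remove the response, and loss of the autophosphorylation site should speed recovery. If it does not, the original reporter may already lack sustained activity.

5. Repair poor assembly with different linkers, tag positions or untagged subunits. Repeat both sizing and pacing, because native myocyte subunits may already provide partial rescue. A difference that disappears on repair was probably artificial.

6. Calibrate amplitudes separately, since fluorophore arrangement can change signal size without much affecting kinetics.

Until a pair passes, record any difference as one between reporters and note that assembly could explain it.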